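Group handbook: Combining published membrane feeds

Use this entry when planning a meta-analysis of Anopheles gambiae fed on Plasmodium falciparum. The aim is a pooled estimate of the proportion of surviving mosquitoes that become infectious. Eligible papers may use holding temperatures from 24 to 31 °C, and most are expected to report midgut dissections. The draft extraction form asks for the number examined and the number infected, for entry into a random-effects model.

1. Record holding temperature and tissue examined. Oocysts track infectiousness well at moderate temperatures, but in at least one laboratory pairing of these species, sustained 30 °C leaves only about a seventh of oocyst-positive survivors with gland sporozoites.
2. Above 28 °C, extract plateau gland prevalence and divide it by oocyst prevalence to estimate conversion. Calculate this per experiment, because strains may differ.
3. Pool by temperature, accepting oocysts for moderate conditions and requiring glands for hot ones. List hot, midgut-only results separately as infection data, since they could inflate infectiousness severalfold.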